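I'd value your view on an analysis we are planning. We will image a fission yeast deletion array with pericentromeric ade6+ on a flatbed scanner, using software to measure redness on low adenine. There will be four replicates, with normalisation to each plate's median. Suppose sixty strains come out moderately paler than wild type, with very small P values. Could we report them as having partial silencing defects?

You could report that they are reproducibly paler. The further claim uses precision in one quantity as evidence about another. If a mutation changes the measured trait by an unrelated route, it will do so in every replicate, and a better instrument will simply make that difference more significant.

Your scanner measures pigment, which many deletions probably affect independently of silencing, though that is still a hypothesis. The sixty could therefore greatly overstate your partial mutants. With ordinary visual grading, colour finds strong defects about as well as growth without adenine does, but intermediate growth is around four times richer in known silencing genes. That rests on little evidence, and software might perform differently, so treat it as a reason to check.

Pin the same array on PMG without adenine, including wild type, clr4Δ and sir2Δ. Read it after about five days at 32°C, and divide growth into four classes. Then calculate the fraction of known silencing genes in each growth class and each redness band. If the scanner shares the weakness, its middle band should be the poorer one.

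Unless it proves at least as good, shortlist the two strongest growth classes, with no redness threshold or quota. Claim a native silencing defect only where RT-qPCR shows centromeric transcripts at twice wild type or more.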